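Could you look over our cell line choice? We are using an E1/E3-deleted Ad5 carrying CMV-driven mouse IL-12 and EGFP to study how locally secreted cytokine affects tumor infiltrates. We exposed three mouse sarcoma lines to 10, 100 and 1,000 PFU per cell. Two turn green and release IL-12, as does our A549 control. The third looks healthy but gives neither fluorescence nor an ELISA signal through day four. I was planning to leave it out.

Leave the third line out and continue with the two that secrete IL-12. Your experiment depends on cytokine production, and you have measured that directly with a working positive control.

A dark line deserves a second look when an E1A-intact oncolytic adenovirus is being used for immune studies. In that setting, infection in mouse cells can stall after early expression yet still raise MHC I and CD80, so an E1A blot decides whether the line stays. Your vector has E1 deleted. It cannot express E1A, and the blot would be blank whether or not it entered.

For each remaining line, choose the lowest dose that gives reliable secretion with good viability. Confirm it in independent transductions, normalizing IL-12 to viable cell number and collection time. Then establish tumors in syngeneic mice and verify that injected tumors make the cytokine. Compare infiltrates after vehicle, a matched vector lacking IL-12, and the IL-12 vector. Record the excluded line as having no detectable transgene expression at the doses tested.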